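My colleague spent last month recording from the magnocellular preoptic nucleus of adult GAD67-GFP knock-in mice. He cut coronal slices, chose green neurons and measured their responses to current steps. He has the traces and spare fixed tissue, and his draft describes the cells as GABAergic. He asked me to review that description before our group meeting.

Cre reporter crosses preserve a cell's past expression permanently. Consequently, Vgat crosses can label most basal forebrain cholinergic neurons, making adult virus preferable (about 30 nl, four weeks before patching). ChAT crosses usually equal virus in specificity, although both need ChAT staining.

His mice, however, make GFP directly from the Gad1 locus. No Cre switch locks in an earlier state, so green reflects recent expression and his description stands. Since marker performance varies among labs, he should check Gad1 overlap in his spare tissue as routine and continue his analysis.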